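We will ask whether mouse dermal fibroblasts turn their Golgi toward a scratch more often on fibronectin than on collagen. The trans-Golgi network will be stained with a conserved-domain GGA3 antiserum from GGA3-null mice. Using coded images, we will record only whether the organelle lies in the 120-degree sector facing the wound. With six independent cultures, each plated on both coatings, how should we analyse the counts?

Observer bias is dealt with by coding the images. I did pause over a family-directed antibody being used in cells poor in its target, since an abundant relative can then furnish the signal. Knockout hosts can make antibodies to their own paralogs, and this staining may well be GGA1. That misleads, however, only if the conclusion names the protein. Yours concerns the position of the trans-Golgi network, which either protein marks.

Provided that it clearly outlines the organelle in your cells, keep the stain and analyse as usual. Calculate the fraction of wound-edge cells facing forward for each culture and coating, remembering that chance gives one third. Compare coatings as six pairs, and report the mean difference with its confidence interval.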